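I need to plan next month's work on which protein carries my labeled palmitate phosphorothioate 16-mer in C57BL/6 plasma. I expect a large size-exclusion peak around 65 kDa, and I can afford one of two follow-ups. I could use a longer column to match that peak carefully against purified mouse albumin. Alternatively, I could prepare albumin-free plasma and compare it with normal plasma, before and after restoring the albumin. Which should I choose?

Even a perfect match would give me only a size. This conjugate can stay at 60–80 kDa in albumin-knockout plasma, so other carriers can look like albumin. I need the second experiment, with removal verified and free-probe and unconjugated controls alongside. If the signal moves and restoring albumin brings it back, that points to albumin. If it stays bound at that size, albumin isn't excluded, but I'll need to rank other candidates by binding-site concentration over Kd and test them likewise. I'm choosing depletion and add-back.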